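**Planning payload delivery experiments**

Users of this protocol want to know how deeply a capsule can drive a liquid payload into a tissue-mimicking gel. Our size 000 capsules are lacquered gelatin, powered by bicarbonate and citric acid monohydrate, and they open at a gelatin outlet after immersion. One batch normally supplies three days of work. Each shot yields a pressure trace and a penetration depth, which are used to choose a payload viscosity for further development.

The pressure behind each shot is set by the outlet's remaining strength, and wet gelatin appears to weaken with time. A slow capsule can therefore make a good payload look unsuitable.

1. Keep the acid undried. Its water speeds gas formation, and removing it for shelf life can forfeit over half the driving pressure.
2. Mix and load about 420 mg at a bicarbonate-to-acid mass ratio of 1.2 to 1, and seal with UV-curing glue, all at 15–19% relative humidity. Dry air limits premature reaction.
3. Close foil pouches in that atmosphere and heat-seal them, so the protection continues during storage.
4. Avoid refrigeration and desiccant, because both promote cracking.
5. Verify pressure in at least five fresh and five stored capsules, since these conditions are only lightly tested. Stored ones should be slower but similarly strong.
6. Compare viscosities only at similar, adequate burst pressures. If a shallow shot was also late and weak, correct the capsule preparation and repeat it before rejecting the payload.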